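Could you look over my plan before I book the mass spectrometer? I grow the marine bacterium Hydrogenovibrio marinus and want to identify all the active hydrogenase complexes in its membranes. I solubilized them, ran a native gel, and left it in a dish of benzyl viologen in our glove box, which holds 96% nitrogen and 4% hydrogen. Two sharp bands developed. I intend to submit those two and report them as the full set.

Stain a fresh gel under 100% H2 before choosing bands. Your box supplies about 30 µM dissolved hydrogen, against 800 µM from pure gas, and that shortage can hide even a major complex. Seal the gel in anoxic buffer with 1 mM benzyl viologen, flush the vessel at a safely vented station, and keep it under hydrogen until no new bands appear. Cut your samples from that gel. The evidence rests on one enzyme, so stain a duplicate in the box, matching load, dye and time, to see whether yours is affected.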